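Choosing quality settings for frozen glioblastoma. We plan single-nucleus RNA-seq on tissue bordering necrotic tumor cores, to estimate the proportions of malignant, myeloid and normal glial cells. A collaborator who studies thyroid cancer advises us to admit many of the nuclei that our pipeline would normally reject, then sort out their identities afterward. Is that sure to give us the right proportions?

Without that adjustment, a typical pipeline deletes every profile above about 5% mitochondrial counts. In some frozen anaplastic thyroid carcinomas, most nuclei belong to a high-mitochondrial cluster that includes probable cancer cells, so the default can remove much of the tumor.

Yes, raising the ceiling to 50% will keep otherwise acceptable nuclei between those limits available for inspection, and in the thyroid tumors it retains the cluster. Whether it gives more accurate proportions than stricter settings has not been tested. For glioblastoma, let the following comparison decide.

1. Start with tissue whose RNA integrity number is 7 or higher. Correct for ambient RNA and remove doublets.
2. Hold your count and gene thresholds fixed, and make two datasets, one capped at 5% mitochondrial UMIs and one at 50%.
3. Regress out mitochondrial content with SCTransform and cluster each dataset. A high-mitochondrial cluster can survive regression, which is no reason to delete it.
4. Subcluster any such group and assign lineages from several markers each, since a single abundant transcript may be ambient. Call the group high-mitochondrial, because this analysis cannot tell you whether its cells were dying.
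5. Compare the additional nuclei with those passing 5% for genes detected, intronic reads, lineage and inferred copy number.
6. Discard droplets that combine few genes, few intronic reads and no clear lineage. They are debris, however necrotic the tumor is.
7. Calculate the malignant fraction in both datasets and check it against histology from neighboring tissue. The datasets can agree while both miss nuclei that exceed 50% or never survived isolation.

Keep the 5% cap if it removes only debris or a small tail with the same cell types and clones as the retained nuclei. If it removes many sound nuclei or shifts the malignant fraction, use the relaxed cap and report both sets of proportions.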